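What does a bright positive control prove? Fly geneticists have an antibody that stains germ cells beautifully in Drosophila melanogaster. In hybrids, though, early germ cells may display only the other species' version of its target, Vasa, which it cannot bind. Occupied regions look vacant. A control vouches only for the form that it contains.

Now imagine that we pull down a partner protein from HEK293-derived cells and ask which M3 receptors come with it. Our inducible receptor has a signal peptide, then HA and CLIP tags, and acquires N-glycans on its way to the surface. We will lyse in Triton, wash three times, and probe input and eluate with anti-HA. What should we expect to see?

Notice that one antibody must report on a mixed population. Whatever it cannot recognise will look absent, however plentiful. Our immature receptor is like melanogaster Vasa, supplying a convincing signal, while mature receptor resembles the unseen version. So if there is binding, you may well see only the faster band, and wrongly announce that the partner prefers immature receptor.

The flies couldn't tell you that direction. It is a particular, unexplained finding with this construct: anti-HA can miss the dominant mature, N-glycosylated form, even on a denaturing blot.

Probe with anti-SNAP/CLIP instead. Run parental lysate, and lysate from cells induced throughout in about 6 µM tunicamycin, where the mature band near 110 kDa should give way to a faster one. Then sum both bands for total receptor, and compare the mature fraction between input and eluate.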